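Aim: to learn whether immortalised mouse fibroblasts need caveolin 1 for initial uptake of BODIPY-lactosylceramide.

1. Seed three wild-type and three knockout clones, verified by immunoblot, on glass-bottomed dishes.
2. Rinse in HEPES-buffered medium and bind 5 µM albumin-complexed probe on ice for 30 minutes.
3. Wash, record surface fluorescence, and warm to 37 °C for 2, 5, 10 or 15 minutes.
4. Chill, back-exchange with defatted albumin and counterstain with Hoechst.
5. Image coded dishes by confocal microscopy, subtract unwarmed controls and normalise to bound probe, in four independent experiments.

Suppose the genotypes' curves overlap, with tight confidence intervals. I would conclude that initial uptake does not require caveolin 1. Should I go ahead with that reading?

Overlapping curves would mislead if both had reached a plateau before the first measurement. Endocytosis and recycling of membrane lipids operate over minutes to tens of minutes, while a thin glass dish given warm medium should approach temperature in roughly a minute or less. The 2 and 5 minute samples should therefore capture the rising phase, with recycling mattering more later. Any warming lag applies to both genotypes.

Probe supply deserves a comparison too. A millilitre at 5 µM contains 5 nmol, against very roughly 1 nmol of plasma membrane lipid in a hundred thousand cells. Only part transfers on ice, however, and washing removes the reservoir before uptake begins. Normalising to bound probe corrects for unequal loading. BODIPY shifts towards red emission when crowded, which could compress the green signal in endosomes, but this would have to offset a defect closely across all four times to produce matching curves.

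Residual surface signal could obscure a small internal pool. If roughly a tenth of the probe enters early, even a few percent left outside would matter. Back-exchange and subtraction of unwarmed controls address precisely this, and tight intervals indicate that the remaining signal is measurable. Spontaneous flipping across the membrane is unlikely to supply that signal, because the disaccharide headgroup crosses a bilayer far too slowly.

Finally, knockout clones may compensate through other endocytic routes, or this probe concentration may favour such routes. Either would undermine a claim that caveolae normally carry none of the lipid. Neither undermines the proposed claim, since normal uptake in cells verified to lack caveolin 1 means that the protein is dispensable. Three clones per genotype make a clonal accident unlikely.

None of these risks is strong enough to warrant a change, so go ahead with the reading as planned. It is fairly secure that initial uptake does not require caveolin 1 in these fibroblasts under these labelling conditions.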